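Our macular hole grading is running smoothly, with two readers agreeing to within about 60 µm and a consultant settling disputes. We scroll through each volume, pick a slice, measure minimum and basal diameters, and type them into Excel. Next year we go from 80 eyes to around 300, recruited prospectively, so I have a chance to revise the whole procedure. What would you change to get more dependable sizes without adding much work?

I'd add a radial scan and standardize how the slice is chosen. Holes are often oval and can point any way, so horizontal slices tend to read low, however dense they are and however well your readers agree.

1. Use one device and preset, with a dense central volume (about 30 µm spacing) and a 24-line radial scan manually centered on the hole. Check centering before the patient leaves, and repeat if it's off.
2. Make the radial minimum diameter your primary size, unless your protocol requires horizontal. Take the narrowest gap, parallel to the RPE and avoiding any operculum, in the meridian where that gap is widest. Keep the horizontal value for comparison with your old cohort and published cutoffs, since radial sizing isn't known to predict closure better. Measure basal diameter at the RPE.
3. Measure in the 1:1 µm view, saving the scan pattern, slice number and a caliper screenshot.
4. Record axial length, often already available from biometry, and correct lateral scale unless the device does so.
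5. Export measurements directly, or use a REDCap form with range checks.
6. Average two masked readings, sending only differences above about 50 µm or 10%, whichever is larger, to the consultant.

Pilot this on 20 eyes, scanning each twice, and compare Bland-Altman limits with your current method. Measuring those eyes both ways also gives you the average offset between methods, linking the old and new cohorts.

Automated segmentation is worthwhile if you want area or volume and can validate it locally. Keep the raw volumes so you can add it later.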